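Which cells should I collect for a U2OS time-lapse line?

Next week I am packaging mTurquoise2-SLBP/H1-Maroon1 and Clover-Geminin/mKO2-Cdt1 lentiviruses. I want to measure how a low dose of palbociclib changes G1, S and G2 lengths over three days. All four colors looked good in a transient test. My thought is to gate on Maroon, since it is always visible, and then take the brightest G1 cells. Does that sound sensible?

Best answer: Cut H1-Maroon1 out before you package anything. Use EcoRI if your map agrees, then purify, religate and sequence the backbone. Gating on Maroon selects for a fusion that can slow U2OS when stably expressed, and you can time all three phases without it. The evidence is narrow, so check your line's doubling time against untransduced cells.

Select with a different antibiotic marker on each vector instead. Then choose G1 cells with low Geminin and middling Cdt1 and SLBP. The brightest for both are frequently quiescent or senescent and would look arrested without any palbociclib.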